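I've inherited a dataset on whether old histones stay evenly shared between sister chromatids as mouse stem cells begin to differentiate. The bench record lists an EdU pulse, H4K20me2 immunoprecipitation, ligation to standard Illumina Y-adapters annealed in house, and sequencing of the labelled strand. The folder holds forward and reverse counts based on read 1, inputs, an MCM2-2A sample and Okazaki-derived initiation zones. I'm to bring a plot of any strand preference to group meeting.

A sign flip made out of habit would mislabel leading as lagging here. I reserve that flip for SCAR-seq reads representing the nascent strand's complement, as is reported with IDT xGen UDI-UMI adapters. This record specifies plain Y-adapters, so read 1 matches the labelled strand. I'll keep **(F − R)/(F + R)**, with F forward and R reverse.

I need counts per million in 1 kb bins, smoothed over 30 bins in each direction. Next I'll subtract each strand's input, floor the values at zero, and drop bins where both strands sit under 0.3. Then I can score what remains and average around the initiation zones.

A trough on the left and a peak on the right will mean leading preference, which is the shape I expect from the MCM2-2A control. A flat line will mean even sharing. I'll word the slide in terms of relative occupancy, since this ratio can't tell me how many old histones were retained overall.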